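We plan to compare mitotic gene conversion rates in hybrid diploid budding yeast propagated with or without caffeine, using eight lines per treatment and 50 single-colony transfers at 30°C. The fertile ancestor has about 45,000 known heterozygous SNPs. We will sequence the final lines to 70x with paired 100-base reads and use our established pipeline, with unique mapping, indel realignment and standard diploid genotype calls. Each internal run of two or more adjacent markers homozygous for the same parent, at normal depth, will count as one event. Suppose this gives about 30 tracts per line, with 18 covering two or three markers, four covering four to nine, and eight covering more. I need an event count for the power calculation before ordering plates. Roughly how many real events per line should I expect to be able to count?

Thirty is the number of calls, and whether it is also the number of conversions depends mostly on those 18 shortest tracts.

Your average marker spacing is about 12,000,000 / 45,000 = 270 bases. Mitotic conversion tracts commonly extend for kilobases, and a 3 kb tract would cover about 3,000 / 270 = 11 markers. Short conversions do occur, and sparse markers can make long ones look short, but having 18 / 30 = 60% of calls at just two or three markers is suspicious.

Random sampling cannot explain them, since missing one allele by chance at 70x is vanishingly unlikely. Normal depth argues against deletions, and counting only internal runs excludes terminal crossover tracts.

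Systematic miscalling is harder to dismiss. Neighboring SNPs often sit on the same 100-base reads, so two markers need not be two independent observations. Near an indel, repeat or divergent patch, one parent's reads may map poorly, making the whole cluster look homozygous. Stricter unique mapping can even worsen that bias. Realignment fixes only some of it, and partial read loss can pass a depth filter. Even a small error rate across 45,000 markers could rival the true count, whereas tracts spanning many separate fragments are much harder to fake.

Setting the shortest class aside leaves 4 + 8 = 12. At roughly 20 to 25 divisions per colony, you have 50 × 20 = 1,000 to 50 × 25 = 1,250 divisions, so even twelve implies about 12 / 1,200 = 0.01 events per division. That is plausible but already generous for spontaneous conversion. False calls common to both treatments would also dilute the apparent fold effect of caffeine.

I would use about 10 real, countable events per line, or 8 × 10 = 80 in the untreated group, with 8 to 12 per line as a working range. I am fairly confident that 30 is too high, but less sure of ten, since the artifacts are inferred from a hypothetical size distribution. Sequence the ancestor through the same pipeline, masking sites that are not cleanly heterozygous or that recur identically across lines, and admit short tracts only after independently validating a sample.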